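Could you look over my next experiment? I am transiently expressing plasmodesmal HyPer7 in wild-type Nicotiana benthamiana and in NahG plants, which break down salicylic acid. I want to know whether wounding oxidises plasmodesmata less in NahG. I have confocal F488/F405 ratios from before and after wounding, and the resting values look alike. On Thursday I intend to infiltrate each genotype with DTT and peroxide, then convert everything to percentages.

First find out which way DTT moves each genotype. It can oxidise HyPer7 in salicylic-acid-depleted leaves, probably by provoking peroxide production, and normal resting ratios give no warning. An inflated minimum would make NahG look less oxidised, manufacturing the effect you are testing.

1. Read 10 mM DTT and mock infiltrations at three minutes in every genotype and condition. Reject DTT wherever it fails to lower the ratio, however steady the reading.
2. Co-express plasmodesmata-targeted ascorbate peroxidase (APX) beside an enzyme-free control, since its performance in NahG needs verifying. Take Rmin from the single treatment that reproducibly lowers the ratio most. Never combine APX with DTT, which can raise it.
3. Read Rmax three minutes after 10 mM peroxide, without APX, confirming saturation across 0.1–10 mM.
4. Calculate the index 100 × (R − Rmin)/(Rmax − Rmin).

If NahG has no valid minimum, use matched wild-type endpoints for both and label the scale wild-type-referenced. If the maxima also differ, report ratios relative to wild-type mock. Trust a wounding difference only if the raw ratios show it too.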